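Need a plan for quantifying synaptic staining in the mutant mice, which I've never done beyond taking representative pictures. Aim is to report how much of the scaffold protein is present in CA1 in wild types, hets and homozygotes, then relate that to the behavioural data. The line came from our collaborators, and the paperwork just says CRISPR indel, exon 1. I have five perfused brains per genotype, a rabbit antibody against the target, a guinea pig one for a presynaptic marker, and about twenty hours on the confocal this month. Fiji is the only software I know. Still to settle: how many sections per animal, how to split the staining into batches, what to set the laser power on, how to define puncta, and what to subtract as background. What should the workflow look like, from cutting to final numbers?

First ask your collaborators for the exact indel and any western, and look up your antibody's epitope. Exon 1 indels can allow a shortened protein from a downstream start, which an N-terminal antibody misses and a C-terminal one may detect. Pilot wild-type, homozygote and no-primary sections, titrating around 1:500.

Cryoprotect in 30% sucrose, cut at 40 µm, and take three matched dorsal sections per mouse. Code them and stain free-floating in three batches, each containing one section from every animal.

Set laser power on the brightest wild type, just below saturation, and lock it. Image two stratum radiatum fields per section at 63x, sequentially, with roughly 80 nm pixels and 2 µm stacks at constant depth. Those 90 stacks should take about twelve hours.

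For total intensity, subtract the no-primary value. Don't subtract homozygote signal, which may be real protein, or you could underestimate every genotype. Report it as possible residual protein, since separating it from nonspecific binding takes a null lacking the transcript, stained alongside. For puncta, use a Fiji macro with a 10 to 15 pixel rolling ball, one threshold per batch, Watershed and Analyze Particles at roughly 0.05 to 1 µm². Count those touching presynaptic puncta, rotating one channel 90 degrees to estimate chance overlap. Also measure scaffold intensity around presynaptic puncta, since dimmer puncta can masquerade as fewer.

Normalise to each batch's wild types, average per mouse, and run ANOVA with five per group. Plot behaviour by mouse and genotype, treating correlations as exploratory. If homozygotes retain signal, normal behaviour wouldn't prove the protein dispensable.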